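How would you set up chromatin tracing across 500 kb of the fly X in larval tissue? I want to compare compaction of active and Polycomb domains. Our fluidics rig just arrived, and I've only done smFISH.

I'd use ORCA-style tracing with 50 consecutive 10 kb steps, starting in female third-instar wing discs, which are diploid and avoid male dosage compensation. Choose a region containing both domain types using disc H3K27me3 and RNA-seq data.

- Design 100–150 Oligopaints per step, each with about 40 bases of homology, a step barcode and a shared fiducial site.
- Fix in 4% formaldehyde for 20 minutes and cut 8 µm cryosections onto coated coverslips.
- The main addition to smFISH is denaturation. Start with 0.1 M HCl for 5 minutes, RNase A, then about 90°C for 3 minutes with probes in 50% formamide. Hybridize overnight at 42°C.
- Each round, add readouts for 15 minutes, image with the fiducial in 150–200 nm z steps, then remove them by strand displacement.
- Collect several hundred traces per larva from at least three larvae. Compare median 3D distances at matched genomic separations, since radius of gyration grows with domain length.

Paired homologs often merge into one spot, so use males if unambiguous single-chromosome traces matter more than avoiding compensation. Analyze the sexes separately, since lacking a partner may itself change how the male X folds. If signal is weak, read adjacent barcodes together for 20 kb steps.

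Before the full run, test the rig with dye, then try five barcodes and repeat the first. Aim for agreement within about 50 nm, and degas your buffers, because bubbles ruin overnight runs.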